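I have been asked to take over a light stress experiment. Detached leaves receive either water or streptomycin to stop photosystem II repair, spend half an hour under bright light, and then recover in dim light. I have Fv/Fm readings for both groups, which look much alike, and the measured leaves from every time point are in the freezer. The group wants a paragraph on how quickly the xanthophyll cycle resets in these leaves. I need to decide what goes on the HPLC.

Run the pigment time course for both groups. I could halve the work by letting the water leaves stand for everything, since Fv/Fm matches and zeaxanthin epoxidase is encoded in the nucleus. But streptomycin can slow epoxidation even when fluorescence shows no extra damage, so I would risk understating how much zeaxanthin the treated leaves keep.

I need violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) before the light, at its end, and through four hours of recovery. For each sample I will calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). If the groups peak together and the treated one declines more slowly, that points to reduced epoxidation. The gap may be only ten percentage points, and the evidence for it is limited, so I will check replicate scatter in a first batch.

My wording needs care too. The drug does not appear to inhibit the enzyme directly. The enzyme may be responding to stalled repair, but I should call that a hypothesis.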